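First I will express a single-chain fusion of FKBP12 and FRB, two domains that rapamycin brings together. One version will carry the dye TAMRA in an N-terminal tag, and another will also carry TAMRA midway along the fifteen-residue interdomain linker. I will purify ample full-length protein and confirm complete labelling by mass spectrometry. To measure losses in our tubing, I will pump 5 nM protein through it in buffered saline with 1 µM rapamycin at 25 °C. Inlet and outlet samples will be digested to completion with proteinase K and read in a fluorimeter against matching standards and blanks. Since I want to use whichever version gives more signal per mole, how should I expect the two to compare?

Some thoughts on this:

Two TAMRA molecules on one small protein can stack and quench each other. Confined within a few nanometres, they have an effective concentration in the millimolar range, comparable to what rhodamines need to pair up. Rapamycin at 1 µM is in 200-fold excess and should close the fusion, possibly changing that contact. The intact double-labelled protein could therefore be dimmer than the single-labelled one.

However, we read the samples only after complete digestion. Proteinase K cuts broadly, and the dyes are separated by a whole domain's worth of cleavage sites, so they will end up on different fragments. At most we then have 10 nM dye, which puts neighbouring molecules about half a micrometre apart, roughly a hundred times the distance for energy transfer. With a dimer dissociation constant of even 100 µM, only about two dye molecules in ten thousand would be paired. Any quenching in the folded protein will have gone.

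The residues left attached to each dye could still affect its brightness, especially a neighbouring tryptophan, but digestion removes most of that local environment. We would expect modest differences between the sites, whereas cancelling the gain would require the second dye to be almost completely dark. Reabsorption is negligible as well, since an extinction coefficient near 90,000 per molar per centimetre gives an absorbance of about 0.001 across a centimetre, and rapamycin absorbs in the ultraviolet, far from TAMRA.

The extra dye might make the protein somewhat stickier, and at roughly 0.13 µg per millilitre, adsorption could remove an appreciable fraction. That would change how many moles reach the outlet, which is what we are measuring, while leaving the signal per recovered mole intact. Matching standards will convert either version's signal into concentration.

The double-labelled version should give about twice the signal per mole, in both inlet and outlet digests. We can be confident of the direction, a little less so of the exact factor, and should use that version with the procedure unchanged.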